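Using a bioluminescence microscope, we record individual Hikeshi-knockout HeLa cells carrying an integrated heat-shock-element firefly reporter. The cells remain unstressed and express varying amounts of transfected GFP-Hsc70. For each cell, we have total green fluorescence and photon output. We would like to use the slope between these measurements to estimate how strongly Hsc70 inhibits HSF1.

Let E be active luciferase, s its synthesis rate and τ its lifetime. Then dE/dt = s − E/τ, so steady light L is proportional to sτ.

Nuclear Hsc70 can reduce s by repressing HSF1. Cytoplasmic Hsc70 may increase τ by chaperoning luciferase. For total fluorescence G:

d ln L/dG = d ln s/dG + d ln τ/dG.

You want the first term on the right. Without Hikeshi, however, additional chaperone stays mostly cytoplasmic, making that term small. The second can dominate and give an inhibitor a positive slope.

Therefore, make G represent nuclear chaperone by adding a classical nuclear localization signal. Confirm entry in the images, and run untargeted and export-tagged fusions for comparison.

Then repeat with the same luciferase expressed constitutively. Its slope estimates the lifetime term, so subtract it from the reporter slope, fitting ln L against G in both cases. A negative difference supports repression if endogenous HSF1 target transcripts also fall in sorted GFP-positive cells.

The lifetime explanation is still a hypothesis. Test it by comparing treated-to-untreated light ratios, with and without added Hsc70, after two hours in 25 μg/ml cycloheximide.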